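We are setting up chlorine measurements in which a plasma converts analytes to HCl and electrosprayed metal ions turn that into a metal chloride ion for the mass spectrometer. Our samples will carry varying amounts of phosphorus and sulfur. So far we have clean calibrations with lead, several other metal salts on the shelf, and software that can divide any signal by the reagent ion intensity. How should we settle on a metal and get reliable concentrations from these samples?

What matters most is measuring suppression on chlorine itself. With lead, phosphorus removes the original reagent ions about three times as much as it reduces PbCl⁺, probably because the resulting PbH₂PO₄⁺ can still ionize HCl. Near 500 µmol/L phosphorus, your software's division could put chlorine roughly 30% too high.

1. Use aqueous formation constants as a guide to gas-phase selectivity. Pick multiply charged metals whose first chloride constant has log K above 1 and exceeds the nitrate constant. Look up nitrite as well, because the plasma makes HNO₂. Drop strongly hydrolyzing metals, which give few reagent ions.

2. Measure each candidate's sensitivity, and divide it by total reagent ion intensity, hydrates included, to obtain reactivity. Compare both quantities. In an oxygen-rich plasma, expect lead, bismuth and cadmium to be tens of times more reactive than barium, with lead a good first choice for sensitivity.

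3. Hold chlorine constant while raising the matrix concentration. At each level, record S, the chlorine response relative to a clean standard, and f, the fraction of original reagent ions left. Scan a wide mass range for new metal-containing ions.

4. To interpolate, fit S ≈ f + α(1 − f), where α is the apparent relative reactivity of the converted ions. Expect around 0.7 for lead with phosphorus, whereas simple division assumes zero. The formula is an unvalidated approximation, so refit it for every setup and matrix.

5. Divide blank-corrected results by S and verify them with spikes in real samples. Watch the blanks, since chloride in the lead electrolyte can worsen detection limits.

Lead should lose only a few percent of its response at 100 µmol/L phosphorus or 10 mmol/L sulfur, but unselective barium lacks that tolerance. These expectations rest on limited evidence from model compounds, so test complex samples, and anything above about 500 µmol/L phosphorus, yourself.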